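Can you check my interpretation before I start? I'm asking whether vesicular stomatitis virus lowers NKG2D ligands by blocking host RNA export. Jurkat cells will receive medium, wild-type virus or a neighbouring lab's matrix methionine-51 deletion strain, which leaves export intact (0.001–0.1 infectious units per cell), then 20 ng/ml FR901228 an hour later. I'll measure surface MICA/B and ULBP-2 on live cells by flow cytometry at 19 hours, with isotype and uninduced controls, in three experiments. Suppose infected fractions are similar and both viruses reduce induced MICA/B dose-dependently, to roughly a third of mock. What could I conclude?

The comparison rests on the methionine-51 mutant really leaving export intact. When a borrowed strain behaves like wild type, it is natural to wonder whether it has reverted. However, this is a deletion, so restoring the residue would require reinserting a whole codon, which is far less likely than reversing a point substitution. Revertants would also have to make up much of the virus in your cultures to match wild type across a hundredfold dose range. Nothing here suggests that, so I would take the result at face value.

You could conclude that the matrix protein's block of host RNA export is not required for VSV to reduce FR901228-induced surface MICA/B. If that block were the main cause, the mutant should have restored staining towards mock levels. Instead, both viruses lower it by about two-thirds, in live cells and with similar infected fractions. That points to another activity the two viruses share. The conclusion extends to ULBP-2 if its staining follows the same pattern.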